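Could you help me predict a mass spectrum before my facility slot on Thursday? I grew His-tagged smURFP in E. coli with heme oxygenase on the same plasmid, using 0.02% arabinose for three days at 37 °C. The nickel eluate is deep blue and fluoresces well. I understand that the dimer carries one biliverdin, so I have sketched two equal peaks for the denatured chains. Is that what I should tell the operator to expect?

Expect a dominant apo peak, roughly four times the size of a holo peak about 583 Da heavier. Loading depends on expression level, and at your induction only around a fifth of chains are likely to carry biliverdin. The cells probably make protein faster than they make chromophore. Blue color shows only that some chains are filled.

Here is what I would do.

1. Run denaturing intact-protein LC-MS, summing across the elution of both forms. From the deconvoluted intensities, calculate f = holo/(apo + holo), assuming similar ionization.
2. Grow another culture at 0.002% arabinose and measure it too. Expect the pattern to reverse, with most chains loaded. A dimer averages 2f chromophores, and both sites can fill.
3. If you want nearly pure holoprotein, shake the weakly induced material at 40 µM with 400 µM biliverdin in PBS containing 10% fetal bovine serum for 24 hours at 37 °C. Repurify on nickel and confirm that the apo peak has shrunk.

These expectations rest on little evidence, so report the ratio from your own spectrum.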